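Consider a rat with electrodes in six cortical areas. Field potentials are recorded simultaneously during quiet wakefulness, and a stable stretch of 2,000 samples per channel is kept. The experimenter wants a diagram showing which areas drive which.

Compute both partial directed coherence (PDC), a linear measure, and partial mutual information on mixed embedding (PMIME), a nonlinear one. A few nonlinear couplings can fill the PDC diagram with false arrows that pass phase-shuffled surrogate tests. If PDC is much denser and disagrees strongly, distrust all of it, including apparently linear pathways. Prefer PMIME unless coupling is confined to frequency bands, where it can fail. Coupling that is both nonlinear and band-limited remains unresolved. Findings vary between laboratories, so check both measures on simulated networks matching your recording's length and spectra.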